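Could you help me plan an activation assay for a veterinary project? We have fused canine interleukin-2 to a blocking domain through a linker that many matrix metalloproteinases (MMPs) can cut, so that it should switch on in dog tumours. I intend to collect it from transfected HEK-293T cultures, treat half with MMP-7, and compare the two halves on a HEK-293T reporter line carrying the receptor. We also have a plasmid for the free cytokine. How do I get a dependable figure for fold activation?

Use cells lacking MMP-2, -11, -15, -16 and -17 for both production and reporting, unless a pilot shows that your background is acceptable. HEK-293T expresses all five and can switch on a broadly cleavable construct almost completely. Marimastat suppresses only part of this, so your fold activation could still come out too low.

1. For the pilot, tag the blocking domain and build a second fusion with an equally long 3C protease linker. Assay both undigested. Activity in the MMP version alone implicates the cells, while activity in both calls for a better blocking domain.
2. If the cells are implicated, electroporate Cas9 with three guides against each gene. Sort single cells and sequence all five loci in every candidate. Budget at least several weeks.
3. Choose a clone that secretes free cytokine as well as its parent does, and rebuild your reporter in it.
4. Transfect at about 70% confluence, switch to Opti-MEM at 24 hours, and collect at 48 hours.
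5. Normalize for expression and compute leak as (undigested − mock)/(free cytokine − mock). It should equal that of the 3C fusion, and MMP-7 should bring activity close to that of free cytokine.
6. Blot for the cytokine and the tag. A smaller, untagged species in undigested medium has already been cut.

While you wait, you can titrate marimastat from transfection onward, taking the lowest nontoxic dose at which background levels off. Remove it by buffer exchange just before a brief digestion, and regard that material as partly masked.

Support for the knockout is limited to one membrane protein in one clone, and other laboratories' results are mixed. Your secreted fusion may behave differently or need fewer deletions, so let the pilot and blot guide you.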